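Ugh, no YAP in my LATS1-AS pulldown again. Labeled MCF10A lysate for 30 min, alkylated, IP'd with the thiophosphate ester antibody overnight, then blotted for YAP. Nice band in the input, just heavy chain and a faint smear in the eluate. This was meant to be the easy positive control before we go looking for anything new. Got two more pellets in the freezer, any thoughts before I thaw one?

My bet is too little active LATS1, so keep both pellets frozen for now.

1. Blot leftover alkylated input for thiophosphate ester, ideally beside parental. No specific signal points toward labeling. A good ladder that stays in the flow-through points to capture, often because free PNBM competes, so desalt first.
2. Activate LATS1 in fresh cells with confluence and serum starvation. This also fills YAP's sites with ordinary phosphate, so add recombinant YAP as your positive control.
3. Reverse the IP by pulling down YAP and blotting for the ester. A conformation-specific secondary keeps heavy chain from obscuring it.

I'd spend one pellet on that reverse IP, with and without added YAP. If both are blank, test immunoprecipitated LATS1-AS on recombinant YAP with ATP, blotting for pS127, to check that the mutant works. If it does and yours is a knock-in, endogenous levels may label too weakly. Try expressing extra LATS1-AS in that line, confirming that it binds MOB1 and increases specific labeling.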